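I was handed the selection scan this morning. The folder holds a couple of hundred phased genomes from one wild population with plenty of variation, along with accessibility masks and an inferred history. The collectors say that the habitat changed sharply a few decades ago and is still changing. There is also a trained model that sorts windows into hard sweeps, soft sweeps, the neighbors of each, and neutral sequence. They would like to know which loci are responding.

If the habitat is still changing, some responding alleles probably haven't fixed, whereas this model learned finished sweeps. Where would a halfway hard sweep land? My instinct says soft, since diversity survives, but that is rare. It looks more like the shoulder of a finished sweep and generally gets called linked. Recentering the window won't rescue it.

So I need nine labels, with partial hard, partial soft and their respective neighbors added. I'll generate around 2,000 replicates per label under our history, with partial endpoints uniform from 0.20 to 0.99 and soft starting points up to 0.20. Selection goes in the middle of 11 subwindows, or in a random outer one for neighbors. The replicates get our masks and polarization errors. For the convolutional network, I'll stack diversity, spectrum, linkage, iHS and SAFE summaries by family, each normalized across subwindows.

That ought to bring back most partial hard sweeps without much harm to the old labels. Experience elsewhere is uneven, though, so I'll tabulate both models' calls on unseen replicates, by type and position, before trusting either.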